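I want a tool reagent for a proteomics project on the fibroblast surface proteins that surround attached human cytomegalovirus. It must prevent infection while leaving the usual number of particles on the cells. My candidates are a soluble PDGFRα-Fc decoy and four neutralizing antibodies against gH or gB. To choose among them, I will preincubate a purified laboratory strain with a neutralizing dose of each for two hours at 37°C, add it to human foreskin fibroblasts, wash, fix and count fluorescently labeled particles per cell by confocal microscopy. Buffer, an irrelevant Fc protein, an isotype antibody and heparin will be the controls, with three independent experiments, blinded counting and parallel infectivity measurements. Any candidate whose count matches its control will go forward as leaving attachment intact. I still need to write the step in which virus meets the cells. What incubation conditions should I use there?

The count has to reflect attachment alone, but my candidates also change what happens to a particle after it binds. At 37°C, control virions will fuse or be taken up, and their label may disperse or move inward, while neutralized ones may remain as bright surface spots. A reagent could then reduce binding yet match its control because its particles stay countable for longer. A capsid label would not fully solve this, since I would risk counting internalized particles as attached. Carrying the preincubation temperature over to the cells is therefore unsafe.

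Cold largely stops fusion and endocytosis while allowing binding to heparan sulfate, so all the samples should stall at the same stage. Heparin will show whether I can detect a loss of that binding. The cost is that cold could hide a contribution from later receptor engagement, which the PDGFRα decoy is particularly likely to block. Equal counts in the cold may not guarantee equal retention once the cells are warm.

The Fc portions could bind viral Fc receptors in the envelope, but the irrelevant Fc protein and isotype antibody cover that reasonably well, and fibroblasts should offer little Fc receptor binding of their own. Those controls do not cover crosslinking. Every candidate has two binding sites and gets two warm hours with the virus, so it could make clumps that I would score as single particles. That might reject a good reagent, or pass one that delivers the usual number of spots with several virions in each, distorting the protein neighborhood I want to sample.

Spot intensities in the same images should reveal clumping, but nothing in a cold assay would reveal lost receptor binding. What would happen to a reagent that spared tethering and prevented that firmer hold? It would pass my screen, and I could then build the project on virus that warm cells retain poorly. Since all five candidates act on entry glycoproteins, that risk is too central to leave untested.

This changes my view of counting internalized particles. Each of them attached first, so they belong in the control total, and a capsid label with imaging through the full cell depth makes the warm comparison fair.

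I will split each preincubated mixture between two arms. One will bind for an hour on ice. The other will go directly onto cells at 37°C for roughly 20 minutes, followed by a fixed period in warm medium with the same reagent before washing and fixation. The warm total per cell will decide which candidates advance. A match on ice alone will mean only that initial binding was spared.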